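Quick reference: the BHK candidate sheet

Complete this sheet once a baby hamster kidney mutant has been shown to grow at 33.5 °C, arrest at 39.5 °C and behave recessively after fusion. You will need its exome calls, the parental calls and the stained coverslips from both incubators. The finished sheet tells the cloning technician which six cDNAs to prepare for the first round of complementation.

A sheet listing only missense changes in essential genes may miss the cause, because cells can tolerate a protein's complete absence until they are heated.

1. Include nonsense, frameshift and canonical splice alleles among the nonparental homozygous or hemizygous candidates, since nulls can be temperature sensitive.
2. Deduct nothing for dispensability at 37 °C, which does not establish dispensability at 39.5 °C.
3. Match gene functions to the defect on your coverslips. This trims the list without presuming a mechanism.
4. Submit the best matches among both likely nulls and likely heat-labile proteins, because either could be responsible.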